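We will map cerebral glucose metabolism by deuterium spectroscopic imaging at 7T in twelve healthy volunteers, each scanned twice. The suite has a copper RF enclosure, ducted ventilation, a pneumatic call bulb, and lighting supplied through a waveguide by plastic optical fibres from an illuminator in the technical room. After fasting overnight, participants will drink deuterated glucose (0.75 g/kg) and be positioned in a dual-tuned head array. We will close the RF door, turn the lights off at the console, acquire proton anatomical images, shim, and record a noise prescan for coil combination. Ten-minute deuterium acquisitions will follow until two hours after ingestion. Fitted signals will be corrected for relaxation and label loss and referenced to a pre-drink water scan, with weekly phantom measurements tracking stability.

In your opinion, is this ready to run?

Deuterium resonates near 46 MHz at 7T, far below the roughly 300 MHz proton frequency around which the suite was presumably designed, and its signals are very weak. I therefore wonder whether something could interfere at that frequency while leaving proton images clean. Lamp drivers and dimmers are plausible sources, but your illuminator sits outside the enclosure, and plastic fibres cannot conduct its electrical noise inside. A waveguide that blocks the proton frequency also blocks the lower one. The call bulb is pneumatic, and nothing described in the ventilation adds electronics to the room.

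Coil combination assumes that the prescan represents the noise during acquisition. You record it with the participant positioned, the door closed and the lights already off, so those conditions match. Darkness may modestly lower visual cortex metabolism, but it provides a consistent resting state across both visits.

I also consider the habits of proton spectroscopy that might transfer poorly. Water is normally a constant reference, whereas deuterated water rises as labelled glucose is metabolised. Your pre-drink scan avoids that problem. Repositioning after the drink could alter coil sensitivity somewhat, but the deuterium field varies smoothly and the voxels are large, so I would expect modest scatter, which the repeat visits will capture. Deuterium also relaxes quickly and is partly lost to water on the way to glutamate and glutamine, and you correct for both effects.

Finally, oral absorption varies, and downstream labelling takes time. Overnight fasting reduces that variation, while 0.75 g/kg followed for two hours should give measurable glucose and combined glutamate and glutamine signals. Ten-minute frames suit those slow changes, and the weekly phantom should reveal hardware drift.

I think this is ready to run as planned. I am fairly confident, because the risks of interference, mismatched noise estimates and a drifting reference are already kept small by the setup you describe.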